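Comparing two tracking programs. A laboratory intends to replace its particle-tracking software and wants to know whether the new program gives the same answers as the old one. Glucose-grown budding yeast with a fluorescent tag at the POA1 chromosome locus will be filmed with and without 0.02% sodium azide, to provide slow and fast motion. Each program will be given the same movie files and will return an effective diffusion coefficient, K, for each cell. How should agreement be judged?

Two analyses of one movie describe the same physical motion, so any disagreement between them comes from the analysis.

Sample handling matters when separately treated cultures are compared. In budding yeast grown on glucose, the POA1 locus slows about twice as much when 0.02% azide is added directly as when it follows a sugar-free wash. Here, both programs read identical files. Whatever the treatment did to a cell is shared by both estimates and cannot be mistaken for a software difference.

An ordinary paired comparison is therefore correct. Enter the same pixel size and frame interval in each program, and fit the same range of time lags. For every cell, calculate K(new)/K(old), and plot that ratio against the mean of the two estimates. Look for an overall departure from one and for any trend between slow and fast loci. Count the tracks each program loses as well. Set an acceptable disagreement beforehand, and adopt the new program if it stays within that limit.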